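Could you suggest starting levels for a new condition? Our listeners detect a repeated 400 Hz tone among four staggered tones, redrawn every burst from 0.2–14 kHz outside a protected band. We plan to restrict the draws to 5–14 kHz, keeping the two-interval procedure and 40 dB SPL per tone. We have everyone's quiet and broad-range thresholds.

Distortion might worry some people, but tones at 40 dB SPL are too soft to make it a serious concern.

You are packing sparse, changing distractors into a smaller range, which can make a target much harder to pick out. That probably depends on their becoming its confusable neighbours. When about three octaves are retained around the signal, thresholds can climb by roughly 20 dB, far beyond what density predicts.

Your band, however, begins more than three and a half octaves above the signal. You are removing its neighbours, and a band so remote should give little masking. The direct evidence is informal, but it agrees with ordinary frequency selectivity. Start each listener at the level you use for the broad range, and keep your usual steps and limits.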